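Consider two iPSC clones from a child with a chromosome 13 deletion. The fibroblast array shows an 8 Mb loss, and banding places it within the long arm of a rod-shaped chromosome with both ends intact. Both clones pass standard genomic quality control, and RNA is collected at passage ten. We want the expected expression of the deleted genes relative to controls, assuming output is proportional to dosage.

Bulk RNA averages over cells. If a fraction f lacks one copy, mean copy number is C = f + 2(1 − f) = 2 − f, and relative expression is C/2.

On a ring chromosome, exchanges between sister chromatids can cause breakage or loss, so f must be measured for each segment, clone and harvest. This chromosome is rod-shaped, and its deletion passes to daughter cells in the ordinary way. The donor's coordinates therefore give f = 1 inside the deletion and f = 0 outside. Expected expression is one half for deleted genes and unchanged for their neighbours.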